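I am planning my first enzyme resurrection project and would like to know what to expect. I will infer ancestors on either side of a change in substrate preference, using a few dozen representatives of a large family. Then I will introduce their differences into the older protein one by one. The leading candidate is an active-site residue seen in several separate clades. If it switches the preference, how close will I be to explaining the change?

Check the candidate's position against every available homolog, and describe it as sufficient until you have. Allow hours to days of computing.

Be prepared for the shift to survive while your candidate leaves the branch. That happens with H150M in flowering-plant salicylic acid methyltransferases, though its frequency in other families is unknown. The likely reason is that a thin sample merges later independent gains into one early event, but alignment, tree or model differences could also explain it. A mutation can work in both versions of the older ancestor, so successful assays will not settle its timing.

Add the homologs, including those from transcriptomes, without altering your pipeline. Record the site's posterior probabilities at both nodes and its number of origins. Rerun your starting set and a few random subsets, then change to another plausible tree or model. No safe sequence count is established.

Report a likely historical cause if the effective substitution stays put with one origin. If it moves later, re-estimate both ancestors and test their differences. If it is unstable, report sufficiency with unresolved timing.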